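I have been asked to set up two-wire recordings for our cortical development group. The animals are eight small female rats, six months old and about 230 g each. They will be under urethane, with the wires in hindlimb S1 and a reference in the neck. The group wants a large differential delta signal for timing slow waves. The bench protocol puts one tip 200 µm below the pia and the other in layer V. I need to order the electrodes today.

The pair needs to straddle the polarity reversal, so my question is whether the protocol's depths will do that in these animals.

I would doubt it if I were recording two-week-old pups. Their layers are already about adult thickness, but strong middle-layer sinks have yet to develop. A layer VI generator dominates, and the reversal lies around 750–900 µm. A tip in upper layer V could then pick up almost nothing.

These rats are six months old, though. Their modest weight does not make their synaptic currents juvenile, and the area and anaesthetic match the usual adult profile. I can expect an abrupt reversal near 400 µm, with the largest negative waves in layer V.

I will order the electrodes as specified, without scaling for body size or adding a separate mapping series. At surgery I will zero at the pia, lower the pair and make the routine check that simultaneous waves are positive on the upper wire and negative on the lower. Subtracting one from the other will give the timing signal.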